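A quick look at one reporter assay would condemn a certain mutant of the cancer protein EWS/FLI as dead. It barely activates a gene through an isolated DNA repeat. Yet it works fully on the natural promoter containing that repeat, possibly helped by neighbouring factors, and partly on the cell's own genes.

The bacterial Tat protein exporter invites a similar mistake. Rebuilt from its proteins, phospholipids and an energy supply, it moves almost no cargo. The proteins are sound, but they need a glycolipid, MPIase, that the original membrane provided.

In each case, a negative result reflects what the experimenter left out.

Exercise

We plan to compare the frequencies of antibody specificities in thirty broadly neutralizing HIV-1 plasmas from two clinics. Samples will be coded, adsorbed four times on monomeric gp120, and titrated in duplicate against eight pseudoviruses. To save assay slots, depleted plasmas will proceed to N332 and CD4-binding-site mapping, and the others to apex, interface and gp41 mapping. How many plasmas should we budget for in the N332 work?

Solution

The budget depends on a sorting step that uses a detached subunit, which may lose partners that the whole assembly binds. The monomer corresponds to the lone repeat or the rebuilt vesicle, and the virion's trimer to the promoter or native membrane. N332-dependent plasmas that bind it poorly would enter the wrong queue, lowering the N332 count and inflating the alternatives. Unlike Tat, this system has no known ingredient to add back: trimer preference and different glycans are both possible explanations.

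Budget for all thirty, because neutralization that survives gp120 adsorption can still depend on N332. The sorting could miss up to about half of such plasmas, though some cohorts show no such loss. Schedule single and double supersite glycan knockouts with matched parents, in enough backgrounds to seek titer losses in more than three. Count consistent losses even where adsorption fails, and cross-tabulate the two assays to learn how often they disagree in your clinics.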